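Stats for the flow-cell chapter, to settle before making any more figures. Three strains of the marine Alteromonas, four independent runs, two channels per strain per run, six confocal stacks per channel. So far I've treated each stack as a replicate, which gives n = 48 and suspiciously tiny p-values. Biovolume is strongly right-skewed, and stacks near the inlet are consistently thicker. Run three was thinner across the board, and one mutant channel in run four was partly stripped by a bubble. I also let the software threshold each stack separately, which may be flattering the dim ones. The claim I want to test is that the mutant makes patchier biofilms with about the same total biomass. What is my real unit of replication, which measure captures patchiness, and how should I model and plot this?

Your experimental unit is the channel, blocked within four independent runs. Stacks are subsamples.

First rethreshold everything with one background-based rule, assuming identical imaging settings. Exclude the bubble-damaged channel, reporting results with and without it. Measure patchiness as the thickness roughness coefficient, counting bare areas as zero, supported by substratum coverage.

For roughness and log biovolume, fit strain + inlet distance + (1|run) + (1|run:strain) + (1|channel), with unique channel IDs and Kenward-Roger tests. Keep run three. If fitting struggles, analyse the twelve strain-by-run means with run as a block.

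"Same biomass" requires the mutant/parent ratio's 90% confidence interval to fall within prechosen limits, perhaps 0.8 to 1.25, which may take more runs.

Plot run means joined across strains, with channels faintly behind.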